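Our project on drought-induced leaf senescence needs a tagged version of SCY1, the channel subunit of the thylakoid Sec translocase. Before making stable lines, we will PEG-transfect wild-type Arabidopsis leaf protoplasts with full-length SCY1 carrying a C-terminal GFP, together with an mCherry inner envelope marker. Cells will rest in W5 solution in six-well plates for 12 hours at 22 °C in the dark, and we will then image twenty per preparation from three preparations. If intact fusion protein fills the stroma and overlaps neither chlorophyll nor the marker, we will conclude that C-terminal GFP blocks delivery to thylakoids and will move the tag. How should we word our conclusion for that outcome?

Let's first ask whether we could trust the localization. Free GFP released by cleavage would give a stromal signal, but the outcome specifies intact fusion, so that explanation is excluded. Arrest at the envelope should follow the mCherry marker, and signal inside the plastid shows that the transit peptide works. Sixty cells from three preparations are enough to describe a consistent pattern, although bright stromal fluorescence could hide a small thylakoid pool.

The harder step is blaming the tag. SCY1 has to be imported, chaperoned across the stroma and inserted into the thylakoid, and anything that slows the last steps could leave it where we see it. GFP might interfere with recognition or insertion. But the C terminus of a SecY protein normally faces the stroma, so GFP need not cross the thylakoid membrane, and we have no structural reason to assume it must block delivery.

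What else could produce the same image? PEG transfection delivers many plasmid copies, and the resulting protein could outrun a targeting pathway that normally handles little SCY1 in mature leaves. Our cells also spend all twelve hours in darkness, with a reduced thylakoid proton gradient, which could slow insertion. None of this establishes that our cells could deliver any version of SCY1 to thylakoids under these conditions. A relocated tag would face the same weak gradient, so a second stromal result would teach us little. Which suspect can we remove without changing the protein? Darkness is the easy one. If the same fusion, from the same transfection, moves onto chlorophyll in light, then neither the tag nor the plasmid dose is enough to prevent delivery.

Principles take us as far as that test, but cannot predict its result. Experimental evidence, though limited, is what tells us that SCY1-GFP usually stays stromal in darkness and reaches thylakoids after about twelve hours of light. Exactly what light supplies remains uncertain.

We should write: “SCY1-GFP accumulated in the stroma after dark incubation, which may itself limit thylakoid delivery; no effect of the tag can be inferred.” We will leave GFP where it is and image cells rested for 12 hours under the plants' growth lights, keeping half of each transfection dark as a control. The tag comes under suspicion only if the lit cells remain stromal too.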